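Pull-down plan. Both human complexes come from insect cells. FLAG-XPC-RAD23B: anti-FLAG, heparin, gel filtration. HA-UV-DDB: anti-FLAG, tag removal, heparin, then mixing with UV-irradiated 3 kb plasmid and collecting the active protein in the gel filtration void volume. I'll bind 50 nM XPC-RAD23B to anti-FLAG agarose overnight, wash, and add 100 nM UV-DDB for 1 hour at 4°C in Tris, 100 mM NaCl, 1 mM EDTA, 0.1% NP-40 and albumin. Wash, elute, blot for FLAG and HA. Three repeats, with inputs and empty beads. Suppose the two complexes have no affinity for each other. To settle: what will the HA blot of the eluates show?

With no affinity between the complexes I would expect a blank HA blot, unless something else links them. That makes me look at the last UV-DDB purification step. The complex is only about 175 kDa, and it reaches the void volume because it is riding on a roughly 2 MDa plasmid. Heparin comes before that step, and nothing afterwards removes the DNA.

How much am I adding? At a rough 5 to 20 complexes per plasmid, 100 nM UV-DDB brings 5 to 20 nM plasmid, or 15 to 60 µM base pairs. Each complex covers only a few tens of base pairs, leaving most of the DNA free. XPC binds damaged DNA with roughly nanomolar affinity and also binds undamaged duplex well, so there are ample sites for my 50 nM bait.

Would the bridge survive? Cold washes at 100 mM NaCl are mild, and EDTA suppresses stray nucleases. Even if individual contacts break within minutes, a plasmid held by several bead-bound XPC molecules will stay put, and UV-DDB can rebind nearby lesions. Agarose may partly exclude the plasmid, but capturing just 1% of the UV-DDB from 100 µL gives roughly 17 ng, which is readily blotted. Empty beads lack XPC, so they cannot reveal this route.

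I expect a clear HA band in the XPC eluates in all three repeats, with little or none on empty beads, falsely suggesting an interaction. I would prepare UV-DDB without plasmid, or digest it with Benzonase and magnesium, repurify and verify DNA removal. The band should then disappear, and return when I add irradiated plasmid back.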